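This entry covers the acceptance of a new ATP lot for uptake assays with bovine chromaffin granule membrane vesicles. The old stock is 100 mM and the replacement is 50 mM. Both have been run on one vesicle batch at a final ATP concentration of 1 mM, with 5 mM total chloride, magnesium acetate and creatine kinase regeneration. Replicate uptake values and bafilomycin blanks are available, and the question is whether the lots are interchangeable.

Compare the lots directly in the existing buffer.

1. Confirm the final concentrations. Chloride needs retuning when ATP changes, because its optimum climbs with ATP, and excess chloride suppresses uptake beyond what lost potential explains. Both reactions contain 1 mM ATP, so no retuning is needed.
2. Subtract the matched blanks to isolate pump-dependent uptake.
3. Accept the lot if the means agree within normal assay variation, since the conditions match.
4. Keep the recipe, because substituting sulfate, phosphate or phosphoenolpyruvate would inhibit transport.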